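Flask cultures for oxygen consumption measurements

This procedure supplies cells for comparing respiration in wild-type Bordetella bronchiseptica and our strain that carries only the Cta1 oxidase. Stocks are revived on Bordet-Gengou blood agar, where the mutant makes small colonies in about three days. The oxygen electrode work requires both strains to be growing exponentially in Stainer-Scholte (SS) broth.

1. Restreak both strains once on SS medium set with about 1.5% agar and supplemented like the broth. Mutant colonies taken directly from blood agar will not start in SS broth.
2. Incubate at 37°C until pickable, checking daily, because two to three days is only an estimate.
3. Seed broth from these colonies, since they grow at nearly the wild-type rate.
4. Before blaming a clear flask on defective respiration, compare equal inocula from both agars. The evidence comes from one background, and growth solely from SS agar implicates the previous medium.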